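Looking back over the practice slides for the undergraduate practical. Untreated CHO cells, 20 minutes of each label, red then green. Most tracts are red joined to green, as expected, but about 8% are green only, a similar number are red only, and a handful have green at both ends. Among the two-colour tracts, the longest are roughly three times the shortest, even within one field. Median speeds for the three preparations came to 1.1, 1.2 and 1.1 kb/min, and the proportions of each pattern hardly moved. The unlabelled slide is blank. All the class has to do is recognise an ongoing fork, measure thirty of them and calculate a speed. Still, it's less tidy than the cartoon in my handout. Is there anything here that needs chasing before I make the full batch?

No, nothing needs chasing, so go ahead and make the full batch the same way. Speeds of 1.1 to 1.2 kb/min are reasonable for CHO cells, your three preparations agree, and the blank is clean.

The extra patterns are ordinary replication. Green-only tracts are mostly origins that fired during the second pulse, and red-only tracts are mostly forks that terminated or stopped before it. Green at both ends marks an origin that fired during the first pulse and sent a fork each way. A threefold range of lengths is also normal, because forks differ in speed and fibres stretch unevenly.

I would just add a real field beside the cartoon, with each pattern labelled. Tell the students to measure the green segment of well-separated tracts with one red part joined to one green, taking every eligible tract until they reach thirty, as they will otherwise favour the long ones. For spreads, the usual conversion is 2.59 kb/µm, so a 9 µm green segment over 20 minutes gives about 1.2 kb/min. Their individual answers will scatter, which makes pooling the class results a useful finish.

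Store the stained slides cold and dark, and keep a few practice images with scale bars for anyone who bleaches their field.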